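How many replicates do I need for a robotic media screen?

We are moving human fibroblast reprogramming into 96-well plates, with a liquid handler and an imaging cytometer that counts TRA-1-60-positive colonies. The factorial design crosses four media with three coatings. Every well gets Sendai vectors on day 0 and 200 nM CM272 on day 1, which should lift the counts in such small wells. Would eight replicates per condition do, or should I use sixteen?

Take CM272 out of the shared feed before choosing either number. Given after Sendai, it can prevent colonies altogether. Since every well receives it, you could end up comparing twelve conditions that all read zero, and sixteen replicates would tell you no more than eight.

The likely explanation is that the drug triggers a type I interferon response, which works against the RNA replication Sendai needs to keep making factors. Its reputation comes from delivery systems without that need. It gives around three times as many colonies with lentivirus, at unchanged transgene expression, and also helps with episomal plasmids.

Run one drug-free Sendai plate, then use its mean count and variance to set your replication. If colonies are too scarce, use larger wells. If CM272 is essential to your process, build the screen around episomal transfection and dose afterwards.

This warning rests on little evidence, and the mechanism is inferred. To examine it, set up three drug and three vehicle wells per sampling day outside the screen. Assay OAS1, MX1, MX2, Sendai RNA and viability through the first week. Declining vector RNA in healthy cells points toward antiviral restriction rather than toxicity.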